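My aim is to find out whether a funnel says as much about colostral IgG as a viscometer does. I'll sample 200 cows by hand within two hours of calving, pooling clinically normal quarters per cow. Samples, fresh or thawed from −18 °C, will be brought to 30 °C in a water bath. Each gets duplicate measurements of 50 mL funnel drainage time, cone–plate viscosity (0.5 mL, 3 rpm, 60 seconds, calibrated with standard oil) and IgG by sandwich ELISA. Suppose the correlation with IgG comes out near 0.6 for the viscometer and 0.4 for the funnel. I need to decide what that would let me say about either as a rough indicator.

If the conclusion proved wrong despite good duplicates and calibration, one unseen cause could be freezing. Disrupted fat globules or aggregated protein would affect both duplicates equally and leave the oil standard untouched. However, colostral viscosity varies severalfold between cows, whereas one freeze followed by warming and mixing probably changes it much less. Reversing the ranking would require a substantial effect on the funnel in particular, such as clots obstructing its outlet. That is unlikely in well-mixed samples, and plotting fresh and thawed results separately would expose it.

Another candidate is the ELISA, where an error in a shared, very large dilution would escape duplicate wells. Such scatter would weaken both correlations by a similar proportion, preserving their order. It would also need to be large relative to the wide spread of IgG between cows to conceal a strong relationship, which is unlikely with careful pipetting.

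The results can therefore be read as they stand. The viscometer accounts for about 36% of IgG variation and the funnel about 16%, with rough 95% intervals for the correlations of 0.50–0.68 and 0.28–0.51. With 200 cows, the difference should hold in a test for dependent correlations, such as Williams' test. Viscometry would be a moderate, rough indicator, while this funnel would be a weak one that says less about IgG. Neither would estimate an individual sample's concentration reliably. Recommending either for accepting or rejecting colostrum would require its sensitivity and specificity at the usual 50 g/L threshold, which these same data can supply.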